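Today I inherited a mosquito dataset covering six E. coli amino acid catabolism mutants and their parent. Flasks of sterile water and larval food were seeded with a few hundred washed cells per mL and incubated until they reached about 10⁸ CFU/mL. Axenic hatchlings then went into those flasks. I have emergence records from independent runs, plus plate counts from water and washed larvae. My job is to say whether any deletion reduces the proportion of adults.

The figure of 10⁸ makes me pause. When that many cells come straight from rich medium, a defective mutant can look normal, probably because the larvae digest nutrients that the bacteria made before they arrived. So I need to know where this biomass was produced.

It was produced in the rearing flasks. Each population grew from a few hundred cells per mL on larval food, which makes the original cells a few millionths of the total. Whatever a mutant offered the hatchlings, it had to get from their own diet while lacking its gene. There is no meaningful supply from rich medium here, and I can analyze the experiment as it stands.

I will model adulthood as binomial, with strain as a fixed effect and run and flask as random effects, and compare each mutant with the parent. I will read any deficit alongside the plate counts and request complementation where counts are normal. If a mutant matches the parent with a narrow confidence interval, I will report that its deletion has little effect under these rearing conditions.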